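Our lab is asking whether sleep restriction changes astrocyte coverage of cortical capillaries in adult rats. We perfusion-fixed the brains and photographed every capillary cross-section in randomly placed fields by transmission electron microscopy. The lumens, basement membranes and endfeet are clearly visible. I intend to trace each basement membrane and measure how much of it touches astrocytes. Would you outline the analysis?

A hasty result would overstate precision by counting every capillary as a separate animal, but your outline is sound. Basement membrane outlines become a concern when they depend on collagen IV immunostaining, which can miss heavily GFAP-wrapped rat vessels and lower apparent coverage. You identified capillaries by ultrastructure, so their inclusion does not depend on an antibody. Proceed with tracing, blinded to group. For each rat, divide the summed perimeter apposed by endfeet by the total outer basement membrane perimeter, multiply by 100, and compare those values between groups.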